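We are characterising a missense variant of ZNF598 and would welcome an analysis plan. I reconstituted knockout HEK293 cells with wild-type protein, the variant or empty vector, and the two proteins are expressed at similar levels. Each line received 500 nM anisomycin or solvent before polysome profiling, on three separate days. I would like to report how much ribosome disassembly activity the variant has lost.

Build the comparison on three regions: polysomes, 60S and 80S. With active ZNF598, anisomycin should move material out of polysomes and into both of the other peaks. Empty-vector cells should stay nearer their unstressed profile.

1. Divide each region's area by total ribosomal absorbance, separating halfmer shoulders by one fixed rule.
2. Within each line and day, calculate Δ as the anisomycin fraction minus the solvent fraction.
3. For each region, calculate percentage loss as 100 × (Δwild-type − Δvariant)/(Δwild-type − Δempty). Use the measured empty-vector response, which need not be zero.
4. Average the regions where wild type and empty vector separate well beyond noise, check that they agree, and estimate uncertainty across days.

Halfmers, which carry an extra 40S, look like the natural product of splitting, but they also form without ZNF598. Counting them could make a dead variant appear partly active, so list them separately.

Compare the unstressed profiles too, since lower ribosome loading can imitate lost activity. Support for this pattern comes from one neuroblastoma line, so your two controls must establish it in HEK293.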